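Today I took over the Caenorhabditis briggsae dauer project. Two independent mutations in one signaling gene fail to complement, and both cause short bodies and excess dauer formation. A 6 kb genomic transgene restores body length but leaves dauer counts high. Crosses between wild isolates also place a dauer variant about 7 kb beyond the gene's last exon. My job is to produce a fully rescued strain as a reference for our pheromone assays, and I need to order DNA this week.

My instinct is to order one clone reaching just past the variant. But what did the crosses actually locate? They found a difference between isolates. Essential sequences common to both could lie much farther out, even on the opposite side, and the partial rescue already hints at missing regulation.

So I will begin wide, with overlapping large-insert clones giving about 25–40 kb upstream and as much downstream, including all of any gene that houses the variant. Co-injected clones can recombine as the array forms. I will start at 10 ng/µL each, plus a fluorescent marker. These distances come from just one C. elegans locus, so I must test whether they suit this species.

The same round needs each clone by itself, the short transgene and a marker-only control. I will measure length and dauer formation separately, in at least three lines per mixture with three assays apiece.

If only the combination works, I will cut back each flank and check that breaking my gene removes rescue. If everything fails, I will go wider or try complex genomic carrier DNA.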